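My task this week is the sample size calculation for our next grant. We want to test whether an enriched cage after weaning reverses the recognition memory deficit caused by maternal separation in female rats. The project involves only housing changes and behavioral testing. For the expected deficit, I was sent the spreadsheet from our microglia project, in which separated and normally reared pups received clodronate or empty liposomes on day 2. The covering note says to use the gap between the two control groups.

Before using that gap, I need to ask whom it describes. Those controls were anesthetized and injected with liposomes as newborns, and the grant's rats will not be. Empty liposomes can alter microglia at that age, so the gap might reflect separation plus a second challenge. Prevention by clodronate does not reassure me, because it removes the cells responding to both.

This could dominate the calculation. Sample size scales with one over the effect squared, so if separation alone gives half the gap, I need four times as many rats. If it gives none, enrichment has nothing to reverse.

The combined challenge is only a hypothesis, so I will first look for an established deficit in uninjected females on our task at our testing age. If there is one, I will use that estimate.

Otherwise, I will budget a first stage crossing both rearing conditions with no injection, saline, empty liposomes and clodronate. I will compute separated minus normally reared means and contrast them with confidence intervals. Saline against uninjected tests the procedure, and empty liposomes against saline tests the vehicle. The uninjected difference, with its uncertainty, goes into the power calculation.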